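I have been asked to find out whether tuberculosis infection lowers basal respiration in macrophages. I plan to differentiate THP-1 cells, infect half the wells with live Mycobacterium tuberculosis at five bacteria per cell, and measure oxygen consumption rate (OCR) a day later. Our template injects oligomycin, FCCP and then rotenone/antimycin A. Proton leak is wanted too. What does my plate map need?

It needs wells that never see FCCP. In these infected cells, earlier FCCP pushes the rotenone/antimycin A reading above baseline, so subtracting it would make both my answers negative. An NADPH oxidase burst, a different host oxidase and the bacteria themselves are all candidates for using that oxygen.

Infection also raises background without FCCP, so infected and uninfected cells each get matched wells receiving only oligomycin and then rotenone/antimycin A. I will subtract those wells' final OCR from baseline for basal respiration, and from the post-oligomycin OCR for proton leak.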